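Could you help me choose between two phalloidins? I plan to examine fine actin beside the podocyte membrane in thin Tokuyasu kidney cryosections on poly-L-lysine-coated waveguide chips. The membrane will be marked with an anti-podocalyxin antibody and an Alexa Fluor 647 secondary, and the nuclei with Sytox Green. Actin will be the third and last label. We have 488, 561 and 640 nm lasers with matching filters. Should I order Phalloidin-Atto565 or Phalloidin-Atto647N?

Order the Atto565 conjugate. Atto647N would share the far-red channel with your secondary antibody, whereas Atto565 uses your free 561 nm line.

There is one situation on these chips where choosing between those conjugates solves nothing. When phalloidin is used together with a CellMask membrane dye, dense bright spots can appear in the actin channel with either one. Your membrane marker is an antibody, however, so that pairing never occurs. Phalloidin can combine cleanly with antibody and nuclear labels, and you have no reason to sacrifice a channel.

Clear the cryoprotectant with three PBS washes of 10 minutes at 37 °C, and carry out your normal immunolabeling with its usual controls. Add the phalloidin at 1:100 in PBS for 15 minutes, followed by two 5-minute PBS washes. Finish with Sytox Green at 1:500 for 10 minutes and another two washes.

Go ahead with all three labels on the same section, using Atto565 for the actin.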